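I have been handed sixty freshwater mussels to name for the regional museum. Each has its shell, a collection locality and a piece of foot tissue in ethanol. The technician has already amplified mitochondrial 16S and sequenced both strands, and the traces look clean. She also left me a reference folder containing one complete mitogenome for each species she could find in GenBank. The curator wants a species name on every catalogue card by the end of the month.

Whatever name a search returns will be the name a depositor typed. If one mitogenome is mislabelled and its true species is missing from the folder, I could get a perfect, unopposed match to the wrong mussel. No identity threshold would catch that, so my first job is to check the references.

I will list every species plausible in these catchments, with synonyms, and mark which lack 16S or COI records. Then I will gather several independent sequences per species, preferring those tied to identified shells. The museum's verified vouchers may fill gaps.

The step that matters most comes next. I will cut all references, mitogenomes included, to our exact amplicon, align them with the queries, and build a bootstrapped maximum-likelihood tree for each marker. Does each record sit with independently identified members of its species? Any that joins another species or falls far from its own stays out until verified.

I will calculate distance as differing sites divided by compared sites, and place cutoffs in the gap between within-species and between-species distances among verified records. Each query also gets compared with all the other records bearing its top hit's name. One perfect match among distant namesakes makes that record suspect.

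Then I need shell characters and COI, which draws on different reference records. If a shell contradicts its sequence, I will investigate the reference as well as contamination. Cards get firm names where everything agrees. The rest get provisional names, and we keep their shells and tissue.

I cannot tell in advance whether any record is wrong, and an outlier could be a real lineage. Hybrids or species sharing mitochondria would need nuclear markers. Before handing back the folder, I will test it on known mussels that I left out of it.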